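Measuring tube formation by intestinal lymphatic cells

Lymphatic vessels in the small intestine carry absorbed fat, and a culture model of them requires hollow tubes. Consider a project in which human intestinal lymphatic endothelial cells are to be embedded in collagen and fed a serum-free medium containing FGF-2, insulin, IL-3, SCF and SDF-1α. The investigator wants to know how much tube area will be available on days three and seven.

A medium that supports blood endothelial tubes need not support lymphatic ones. On these five factors, human dermal lymphatic cells yield mostly cords that appear to fall apart. They form branched networks with open lumens in two to three days when forskolin, IBMX, SB239063 and tubacin are present from the first feed. This is established for dermal cells at passages 3–9 through 72 hours, so both the intestinal source and the seventh day call for a check.

Cells are set at 2 million/mL in 2.5 mg/mL collagen I for 30 minutes. They immediately receive Medium 199 with insulin-containing Reduced Serum Supplement II, FGF-2 (50 ng/mL), and IL-3, SCF and SDF-1α (40 ng/mL each), together with forskolin (10 µM), IBMX (100 µM), SB239063 (10 µM) and tubacin (10 µM). Parallel gels receive the factors alone. Both media are renewed at 48 hours, and regularly thereafter in the longer cultures.

At each endpoint, confocal cross-sections of CD31-stained gels distinguish tubes from cords, while toluidine blue gels give area at predetermined positions. The project should begin with this pilot and adopt the supplemented medium for as long as it is shown to maintain lumens.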